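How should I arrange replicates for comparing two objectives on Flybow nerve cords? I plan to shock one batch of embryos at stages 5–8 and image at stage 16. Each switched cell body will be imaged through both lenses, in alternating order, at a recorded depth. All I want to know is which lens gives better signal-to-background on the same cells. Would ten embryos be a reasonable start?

Best answer: Bleaching won't systematically favour either lens, since you alternate the order. A lone early shock does raise the question of selective sampling, because a short induction can miss precursors that become responsive later. Flybow seems to recombine after neuroblasts delaminate, often after their first division. That is why lineage surveys need cohorts at both stages 5–8 and stage 11, and still lose first-born cells.

Those omissions may well occur in your embryos. But they change only which cells you look at, and each cell is its own control. An unlabelled neuron is absent from both images alike.

Keep your single shock and start with ten embryos. Calculate the ratio between lenses for each cell, average within each embryo, and treat embryos as the replicates. Use the spread among them to decide whether you need more.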